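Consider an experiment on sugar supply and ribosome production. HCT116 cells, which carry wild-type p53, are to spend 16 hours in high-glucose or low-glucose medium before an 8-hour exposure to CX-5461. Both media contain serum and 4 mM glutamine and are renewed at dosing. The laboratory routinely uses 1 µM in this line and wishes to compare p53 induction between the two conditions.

The customary approach is to carry over the established dose, which can mislead when glutamine is scarce. In that setting, 1 µM may lower no pre-rRNA and raise no p53, and about 10 µM may be needed. These cultures, however, have ample glutamine, and glucose withdrawal alone is not known to cause that resistance.

The routine dose is therefore appropriate. Treat with vehicle or 1 µM, measure pre-rRNA and p53 at 8 hours, and express each relative to the vehicle for that medium. Then compare induction between the glucose conditions.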